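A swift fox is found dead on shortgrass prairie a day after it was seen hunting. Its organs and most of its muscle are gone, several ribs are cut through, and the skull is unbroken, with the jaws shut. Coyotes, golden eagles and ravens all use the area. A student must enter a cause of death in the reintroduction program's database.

**1. The usual approach is to look for wounds that bled. Why might that fail here?**

The wounded tissue may have been eaten, which birds can manage within hours. The bones cannot settle the matter either. Eagles can kill without piercing the skull and can sever ribs while feeding. Even tooth marks on the ribs would show only that a mammal fed.

**2. Where should the student look?**

She should look inside the mouth before moving the head, because a fox that bites an eagle may retain feathers. She records the closed jaws, searches from teeth to throat, photographs any feathers and stores them dry and separately for identification. She then samples wound edges for DNA and skins the upper neck and shoulders, seeking punctures with hemorrhage.

**3. What should she enter?**

Talon wounds that bled justify "eagle predation." Identified eagle feathers in the mouth justify "probable eagle predation" if nothing suggests another killer. Feeding signs alone mean "undetermined," and an empty mouth rules nothing out. The feather clue rests on very few Arctic foxes and is tentative for swift foxes, so she should also check tracks and any camera images.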